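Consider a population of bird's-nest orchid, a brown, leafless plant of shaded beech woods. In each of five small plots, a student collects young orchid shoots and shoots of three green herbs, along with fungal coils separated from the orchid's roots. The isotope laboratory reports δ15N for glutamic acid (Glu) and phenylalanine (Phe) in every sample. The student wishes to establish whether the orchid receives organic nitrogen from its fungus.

Treat the two amino acids separately. Trophic position calculations assume that Phe preserves the source's δ15N, but in fungus-fed plants it can rise roughly 10–20‰ above the fungus while Glu hardly moves. The Glu − Phe difference then resembles an autotroph's.

For each amino acid, calculate ε = orchid − mean of the plot's autotrophs, and then orchid − fungus. Uptake is supported when both ε values are positive beyond the variation among references, and Phe exceeds the fungus by more than Glu does. Direct fungal comparisons remain scarce, so verify the offset with your own material.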